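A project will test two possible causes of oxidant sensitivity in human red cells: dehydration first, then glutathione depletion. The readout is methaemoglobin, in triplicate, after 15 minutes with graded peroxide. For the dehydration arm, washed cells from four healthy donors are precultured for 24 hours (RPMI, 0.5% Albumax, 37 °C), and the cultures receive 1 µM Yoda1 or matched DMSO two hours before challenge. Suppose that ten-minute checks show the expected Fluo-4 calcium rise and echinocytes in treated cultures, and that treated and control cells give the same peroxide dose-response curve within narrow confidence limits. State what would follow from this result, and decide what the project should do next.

Yoda1 dehydrates red cells indirectly. It opens Piezo1, calcium enters, the Gardos channel releases potassium, and chloride and water follow. The matching peroxide curves bear on dehydration only if that sequence ran to completion and the cells were still shrunken at challenge.

Albumax supports the culture, but its albumin can bind a hydrophobic compound and reduce the free concentration well below 1 µM. RPMI supplies only about 0.4 mM calcium. The Fluo-4 rise rules out complete sequestration of the drug or an absence of available calcium, but a sensitive indicator can respond to an influx too small or brief to cause substantial water loss. Glucose in the medium also fuels calcium extrusion, and Piezo1 admits sodium, which can offset potassium loss over two hours.

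Echinocytes do not close this gap. Raised calcium alters membrane lipids and the cytoskeleton, and cells can become spiculated without losing volume. Both checks therefore show a response at ten minutes, while neither measures hydration 110 minutes later. Shrinkage may have occurred and persisted, but there is a real risk that it was slight or transient.

DMSO can scavenge radicals, and preculture can alter antioxidant reserves, but both are matched between groups. Catalase consumes peroxide rapidly, yet a graded methaemoglobin response would show that the challenge worked. Narrow confidence limits exclude a large effect hidden by noise, although they would be just as narrow if both groups were normally hydrated.

What follows is that this Yoda1 regimen does not appreciably change peroxide-induced methaemoglobin formation in these donors. Dehydration itself has not yet been excluded.

The next step is to repeat the treatment in the same medium and measure mean corpuscular haemoglobin concentration, from haemoglobin and spun haematocrit, at the two-hour challenge point. If it is clearly raised over DMSO, the negative result stands for that degree of dehydration and the project moves to glutathione depletion. If it is not, Yoda1 should be titrated until shrinkage persists, and the peroxide challenge repeated before moving on.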